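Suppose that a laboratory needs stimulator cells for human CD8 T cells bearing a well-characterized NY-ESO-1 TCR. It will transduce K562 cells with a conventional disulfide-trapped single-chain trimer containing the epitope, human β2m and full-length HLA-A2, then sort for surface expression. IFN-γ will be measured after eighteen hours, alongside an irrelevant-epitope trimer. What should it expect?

Any engineered groove invites the question of whether it is being used in the kind of molecule for which it was established. Among unfamiliar partners, a dependable modification may yield an inactive product. HLA-A2/H-2Kb trimers illustrate this: with mouse β2m and either the trap or Y84A, they can fail to stimulate a good TCR at all. Human β2m with native Y84 and H74L is the preferred start for that chimera, although both the cause and the decisive change remain unidentified.

The concern, however, depends on a hybrid assembly, and this parts list contains none. All three heavy-chain domains are human, as are the β2m and the CD8 that will engage them. Trapped trimers are routinely used in this setting. The laboratory should build the construct as drawn and expect IFN-γ against the NY-ESO-1 cells, with little against the control.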